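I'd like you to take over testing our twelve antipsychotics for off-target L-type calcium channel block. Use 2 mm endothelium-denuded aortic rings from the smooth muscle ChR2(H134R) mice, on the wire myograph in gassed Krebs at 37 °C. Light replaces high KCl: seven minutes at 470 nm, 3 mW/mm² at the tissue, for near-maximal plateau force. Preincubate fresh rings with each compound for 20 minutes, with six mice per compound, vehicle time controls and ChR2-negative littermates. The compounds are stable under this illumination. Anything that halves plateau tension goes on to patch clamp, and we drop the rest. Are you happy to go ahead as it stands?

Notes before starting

Since negatives get dropped for good, I need complete L-type block to cut the light-evoked plateau by well over half. With KCl that is a safe assumption. Does it carry over?

Light delivery looks fine, because a mouse aortic wall is only several tens of microns thick. Heating is also minor, with roughly ten milliwatts falling on a ring in millilitres of bubbled Krebs. Blue light can relax vessels, but the plateau is near maximal anyway, and vehicle rings get identical exposure.

The source of the calcium bothers me more. ChR2 is itself a cation channel. If it carries a sustained few tens of picoamps per cell, with a few percent as calcium, that approaches a picoamp. L-type channels largely inactivate over minutes of depolarization, leaving a steady current of perhaps one to a few picoamps. Those are uncomfortably similar. Sodium adds to this: twenty picoamps entering a one-picolitre cell delivers about twelve millimolar per minute before pumping. Over seven minutes, that could weaken or reverse sodium-calcium exchange. Both routes would support tension with every L-type channel blocked, and near-maximal drive makes matters worse, since calcium can fall appreciably before force follows.

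These are rough figures, so I can't say the bypass dominates. Still, a real blocker might take off only twenty or thirty percent and be discarded. Nothing planned would show that. ChR2-negative littermates establish that contraction needs the opsin, vehicle controls track drift, and six mice per compound would just measure the misleading value precisely.

I won't start the twelve as it stands. First I'll test a fully blocking concentration of a light-tolerant L-type antagonist, amlodipine with ample equilibration, against both light and high KCl in paired rings from about three mice. If it nearly abolishes both plateaus, the optical screen proceeds. If substantial light-evoked force survives, I'll screen with KCl. I put the risk at about even, easily enough to justify a few days.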